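What does a drug's effect prove about its target? Mirin inhibits an enzyme that destroys reversed DNA replication forks, and more such forks appear when it is added. Yet some may be newly formed instead of rescued, because mirin also acts on a competing way of restarting replication.

Guanidine inhibits the yeast protein Hsp104, and can prevent colony growth at room temperature. Yet yeast can grow without Hsp104. The failure reflects a separate toxicity, perhaps involving membrane sterols. With both drugs, a second action may influence the very quantity being scored.

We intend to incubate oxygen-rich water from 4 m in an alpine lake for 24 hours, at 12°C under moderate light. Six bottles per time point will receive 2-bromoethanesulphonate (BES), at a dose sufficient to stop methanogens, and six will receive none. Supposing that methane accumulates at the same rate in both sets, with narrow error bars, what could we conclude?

One comparison is being asked to isolate one process. Where a blocker has two actions, they merge into a single number, and opposing actions can sum to nothing.

| Readout | Advertised action | Additional action |
|---|---|---|
| Reversed forks | Mirin prevents destruction | May encourage formation |
| Colonies | Guanidine inhibits Hsp104 | Impairs growth when cool |
| Methane | BES stops methanogens | Can increase other production |

Unlike the first two, the third error makes the target look unimportant. BES can stimulate methane production in such water, sometimes many-fold, even when no methanogen activity is detectable. Matching rates could mean either negligible methanogenesis or inhibition balanced by stimulation, and an effective dose does not distinguish them.

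Conclude only that BES had no detectable net effect. To go further, collect untreated water at the start and end for methanogen mcrA and 16S rRNA genes and transcripts. If sensitive assays find none, a minor role is supported. If mcrA is expressed, report that methanogens are active and their share is unresolved.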